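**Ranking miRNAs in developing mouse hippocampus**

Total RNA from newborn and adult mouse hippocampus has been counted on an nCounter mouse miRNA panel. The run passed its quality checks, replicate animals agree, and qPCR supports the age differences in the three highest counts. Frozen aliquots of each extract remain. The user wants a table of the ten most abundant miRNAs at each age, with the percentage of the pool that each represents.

**Possible fault**

Confirming high counts says nothing about abundant species that gave no signal. The human v1 panel can miss miR-124 in induced neurons where qPCR indicates that it is the leading miRNA. That evidence is narrow and does not establish a fault in mouse panels, so test yours before ranking.

**Action**

1. Write down the miRNAs expected at each age, including miR-124 and miR-9. Find each in the probe list and unfiltered data. Any that are absent or near background get priority for qPCR.

2. Select at least two anchors, which are miRNAs quantifiable on both platforms and well above background wherever used. They may change with age. Add a few other detected miRNAs for comparison.

3. Normalize the counts to the positive controls and run qPCR on the frozen aliquots. Check that detected miRNAs show matching fold changes, using ΔΔCq with a reference such as 5S rRNA.

4. For each missed target, work out anchor counts × 2^(anchor Cq − target Cq), separately for every animal and anchor. Average the estimates within each animal.

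5. Put that average in place of the failed reading and rebuild the totals, percentages and top ten. Mark it as qPCR-derived wherever it appears. If the missing species made up half the pool, every other percentage was doubled.

**Verification**

Report how far the anchors disagree and whether the order holds with each alone. The conversion assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes, which matching fold changes cannot fully establish. For exact percentages, calibrate targets and anchors against synthetic RNA standards. Running synthetic target on the panel tests its probe directly.

Keep the original counts if the panel tracks the expected miRNAs properly or qPCR shows that they really are scarce.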